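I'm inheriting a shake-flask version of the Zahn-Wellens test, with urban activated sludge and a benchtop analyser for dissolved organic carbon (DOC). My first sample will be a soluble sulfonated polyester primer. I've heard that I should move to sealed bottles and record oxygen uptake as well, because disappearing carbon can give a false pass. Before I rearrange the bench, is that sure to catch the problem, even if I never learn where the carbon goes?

Yes, in a valid run it exposes a false pass. Shaking the flasks doesn't change what DOC measures, which is only the carbon still dissolved. With urban sludge, a polyester like this can pass the 3-hour adsorption check and exceed 70% removal while only about a third biodegrades. Whether the rest adsorbs, precipitates or enters cells with little oxidation is unsettled, but oxygen uptake reveals the shortfall in each case. It won't locate the carbon, and my verdict doesn't require that.

I'll take both measurements from one set of pressure-sensor bottles with NaOH traps. I need about 100 mg/L washed solids, 2.5–4 mg solids per mg DOC, and headspace oxygen for the primer plus 1–1.3 mg per mg solids. Duplicates, blanks, a reference and toxicity controls will run for 28 days in darkness at 22–25 °C.

I'll pass the primer if blank-corrected uptake reaches 60% of theoretical demand. Otherwise, after confirming that oxygen wasn't limiting, I'll record the excess DOC loss as removal without demonstrated mineralization.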